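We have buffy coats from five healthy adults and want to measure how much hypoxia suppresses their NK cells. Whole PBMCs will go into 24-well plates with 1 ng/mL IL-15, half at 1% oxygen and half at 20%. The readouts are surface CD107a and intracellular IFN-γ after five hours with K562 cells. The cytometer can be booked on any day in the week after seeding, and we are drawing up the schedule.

Most people would book day 7, expecting longer exposure to give stronger suppression. That reasoning assumes a constant control.

For each donor, the result is R = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), using percentages of positive NK cells challenged at their culture oxygen level. On day 3, expect R below 1 for both markers. Thereafter, cells at 20% keep dividing, and successive generations produce less cytokine. Cells at 1% mostly remain undivided and hold their output. The denominator therefore shrinks, and the IFN-γ ratio can exceed 1 by day 7 without any recovery. CD107a approaches 1 as well, though division accounts for that less convincingly. Killing remains impaired throughout this change.

It follows that you should book day 3 and leave the PBMCs unfractionated, since enriched NK cells tend to give ratios near 1 on both days. Report numerator and denominator separately, and spend any day 7 cells on target death. These directions rest on limited evidence, so check both days in a few donors, using a division dye to compare like generations.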